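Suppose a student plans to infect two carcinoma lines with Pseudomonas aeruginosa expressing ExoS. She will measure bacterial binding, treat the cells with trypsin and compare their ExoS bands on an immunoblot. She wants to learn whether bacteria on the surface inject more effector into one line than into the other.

Trypsin protection shows that ExoS was out of the enzyme's reach, without showing how it got there.

Question 1: Would equal binding make a stronger band evidence enough of greater injection?

No. Equally binding lines can differ several-fold in both uptake and protected ExoS. This is known for one rat mammary pair, so she should check her own.

Question 2: What should she add?

She should count internal and external bacteria on parallel slides. One workable method is to label external bacteria with anti-lipopolysaccharide, fix, permeabilize and label all bacteria in another color. Internal bacteria carry only the second color, while unpermeabilized controls should show both. She should score about 150 cells per condition, using several infections.

Question 3: What if the stronger band goes with more internal bacteria?

The blot is then ambiguous. Internal bacteria might contribute ExoS, or Rho/ROCK activity might increase uptake and injection separately, so she shouldn't divide band by uptake. Unless internal bacteria are essentially absent from both lines and binding and viability match, she should report counts and protected, cell-associated effector, leaving the route open.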